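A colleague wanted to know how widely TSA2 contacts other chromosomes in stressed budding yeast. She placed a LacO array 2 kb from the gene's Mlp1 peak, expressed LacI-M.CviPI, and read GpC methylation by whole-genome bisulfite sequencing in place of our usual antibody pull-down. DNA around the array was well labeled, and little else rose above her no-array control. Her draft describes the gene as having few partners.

Most of us would first sequence deeper, but extra reads cannot recover encounters that never happened. Her array sits beside a pore anchor, which probably holds it nearly still. That placement can lower distant contact counts several-fold or even over tenfold while leaving local labeling intact, and it acts before any readout. She should rebuild 7–9 kb from the nearest Mlp1 peak, checking both flanks, and process both strains together. That spacing is only a working guide, but until she tries it, her short list may reflect placement.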